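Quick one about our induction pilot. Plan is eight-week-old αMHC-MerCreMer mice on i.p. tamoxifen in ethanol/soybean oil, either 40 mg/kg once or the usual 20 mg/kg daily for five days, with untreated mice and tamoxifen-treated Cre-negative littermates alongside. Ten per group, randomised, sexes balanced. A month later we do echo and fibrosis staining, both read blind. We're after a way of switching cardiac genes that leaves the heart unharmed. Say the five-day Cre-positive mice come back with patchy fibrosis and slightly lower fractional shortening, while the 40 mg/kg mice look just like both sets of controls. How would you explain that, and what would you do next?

If the Cre-negative littermates given the five-day course are normal, tamoxifen and vehicle alone don't explain the damage, and the healthy single-dose mice argue against simply carrying the transgene. That points to activated Cre. Repeated dosing gives 100 mg/kg in total and keeps MerCreMer in the nucleus for longer, where it can cut at cryptic loxP-like sites. Some cardiomyocytes die and are replaced by scar, giving patchy fibrosis and lower fractional shortening.

Could the single dose look harmless just because it barely switches Cre on? It would have to be a very weak pulse, and that is unlikely. It is twice your daily dose, MerCreMer is abundant in these cells, and tamoxifen's active metabolites linger for a day or more. Recombination at real loxP sites is efficient and permanent, so a short pulse can do most of the useful work, while further exposure keeps adding off-target damage. The exact percentage will vary with the floxed allele, as it does on any schedule.

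I'd read this as exposure-dependent Cre toxicity and take the single 40 mg/kg injection forward. Cross in your floxed allele, do the usual check of deletion in cardiomyocytes, and include Cre-positive mice without the floxed allele, given the same injection, as your controls.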